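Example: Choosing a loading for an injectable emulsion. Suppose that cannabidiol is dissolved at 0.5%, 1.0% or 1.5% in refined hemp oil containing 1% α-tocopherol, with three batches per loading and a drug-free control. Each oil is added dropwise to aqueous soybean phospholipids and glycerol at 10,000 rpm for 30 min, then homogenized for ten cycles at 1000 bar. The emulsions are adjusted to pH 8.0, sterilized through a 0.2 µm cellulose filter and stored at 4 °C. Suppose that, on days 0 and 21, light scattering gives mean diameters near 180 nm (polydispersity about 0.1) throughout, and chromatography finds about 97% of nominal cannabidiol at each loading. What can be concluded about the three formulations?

The obvious reading is that all three loadings give equally fine emulsions that keep their droplet size and drug content for three weeks.

The filter could undo that reading. Its 0.2 µm rating is close to the droplet diameter, so it might remove coarse droplets from a poor formulation and leave the three looking alike. For that to matter, however, it would have to hold back an appreciable share of the oil. Cannabidiol is highly lipophilic and stays almost entirely in the droplets, so losing oil would mean losing drug. The filtered emulsions contain about 97% of the nominal amount, which limits all processing losses together to roughly 3%, and the figure is the same at every loading. The filter is therefore not hiding a meaningful difference.

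The first reading holds. All three formulations give narrowly distributed droplets of about 180 nm, with no detectable growth or drug loss over 21 days at 4 °C. The 1.5% loading is the sensible one to take forward, since it delivers three times as much cannabidiol per volume as the lowest.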